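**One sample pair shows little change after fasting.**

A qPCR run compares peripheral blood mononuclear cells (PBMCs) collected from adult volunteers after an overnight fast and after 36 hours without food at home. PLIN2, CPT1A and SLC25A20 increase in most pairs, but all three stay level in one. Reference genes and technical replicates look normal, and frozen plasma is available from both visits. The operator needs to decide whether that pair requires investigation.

Flag the pair and investigate it. A lack of induction in these PPARα targets would be unremarkable in mouse PBMCs, where a 24-hour fast lowers Plin2 without clearly raising Cpt1a or Slc25a20. Mouse samples are therefore judged by decreases in the SREBP-1 pathway genes Srebf1, Insig1 and Scd1. These cells came from people fasted for 36 hours, so the usual expectation of an increase applies.

1. Check the tube labels and plate map, since loading one visit twice would erase any difference.
2. Recalculate ΔCt as target Ct minus mean reference Ct. Subtract the overnight value from the 36-hour value to get ΔΔCt. Induction gives a 2^(−ΔΔCt) above one.
3. Assay the stored plasma. The longer fast should raise β-hydroxybutyrate and lower insulin and glucose. If it did not, review meal times before both visits.
4. If the plasma supports a completed fast, examine cell composition and repeat the qPCR. Record a persistently level result as an unconfirmed transcriptional response.

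Keep the current panel. Because laboratories report mixed results with fasting markers, also check that it agrees with the plasma measurements in your other volunteers.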